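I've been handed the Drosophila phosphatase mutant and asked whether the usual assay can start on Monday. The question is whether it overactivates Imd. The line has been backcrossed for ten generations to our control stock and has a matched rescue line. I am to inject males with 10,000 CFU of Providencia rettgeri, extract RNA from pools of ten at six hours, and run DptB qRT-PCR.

Genetic background is the obvious objection, but the backcrossing and rescue line cover that.

What bothers me more is that the control will itself be responding vigorously, and I need to see something above it. If a response is already about as large as it can get, removing a restraint adds almost nothing. DptB might be in that position at this dose, though saturation hasn't been demonstrated. I'd see matching values and wrongly clear the phosphatase of any role.

I'll change the plate before Monday. In this infection at six hours, Diptericins can show nothing at all when an Imd negative regulator is gone, yet Attacin D (AttD) rises above wild type. AttD becomes my main measurement, calculated as 2^(−ΔΔCt) against infected controls, with unchallenged flies for every line. DptB will only confirm induction.

Other labs have had mixed results, so I'll add pirk mutants and trust a negative only if their AttD is elevated. I'll also keep the same bacterium. Another stimulus could make AttD depend on Toll as well, which can hide a repressor specific to Relish-only transcription.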